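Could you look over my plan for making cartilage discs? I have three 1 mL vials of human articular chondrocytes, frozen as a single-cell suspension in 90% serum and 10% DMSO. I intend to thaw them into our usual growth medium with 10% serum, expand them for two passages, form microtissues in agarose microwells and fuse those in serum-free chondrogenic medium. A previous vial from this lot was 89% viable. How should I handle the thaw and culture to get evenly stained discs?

Your usual thaw is suitable. Extra care is needed when intact cartilage microtissues are frozen and then diluted straight into serum-free medium. Their surface cells can die, presumably from the abrupt fall in the osmotic pressure exerted by proteins, and apparently stay trapped where the microtissues later join. That leaves lasting seams poor in glycosaminoglycan, and is the reason for washing such material through decreasing serum concentrations.

Your vials contain single cells that will be passaged twice. Cells killed by thawing will be discarded with the medium long before any microtissue surface exists. Proceed as follows.

1. Thaw each vial at 37 °C until only a sliver of ice remains.
2. Gradually add about 10 mL of warm growth medium, centrifuge gently and discard the supernatant to remove the DMSO.
3. Resuspend, count and plate at your normal density of live cells. Change the medium the next day to clear unattached cells.
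4. Expand for the two planned passages. Avoid unnecessary further expansion, because chondrocytes gradually lose their phenotype in monolayer.
5. Harvest the cells, check viability and seed equal numbers per microwell in chondrogenic medium.
6. Collect the microtissues at about five days, since young ones fuse better than those cultured for ten days.
7. Pack them together in your moulds and culture in serum-free chondrogenic medium at 2% oxygen, with regular medium changes. Oxygen deserves particular attention here, because fusion at 20% can produce pale joints in tissue that has never been frozen.
8. After fourteen days, fix and section the discs. Stain with Alcian blue, inspect the interfaces and measure the positive area fraction.

If the joints look pale, check the incubator's oxygen level and the age of the microtissues first. There is no need to add serum steps to this thaw.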